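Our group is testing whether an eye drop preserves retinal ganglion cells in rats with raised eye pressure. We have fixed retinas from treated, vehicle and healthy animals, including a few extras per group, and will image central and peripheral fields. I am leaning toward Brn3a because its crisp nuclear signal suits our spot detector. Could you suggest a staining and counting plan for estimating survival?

Let the proportion of ganglion cells labeled decide the antibody, and worry about the detector afterward. Brn3a is absent from some ganglion cell types and can fade in stressed cells that are still alive. A drop that merely maintained its expression could look protective. Location can matter too, as with S100B, which reveals far more of the astrocytes at the mouse callosal midline than at the sides.

Use your extra retinas to co-stain Brn3a with RBPMS, a broader ganglion cell marker, plus DAPI. At fixed distances from the optic disc, record cells with Brn3a alone (N), RBPMS alone (R) and both (D). Brn3a coverage is (N+D)/(N+R+D), and RBPMS coverage is (R+D)/(N+R+D). Calculate these separately for center and periphery in all three groups. Both figures are optimistic, as cells lacking both proteins never enter the denominator.

Proceed with the marker that remains high and consistent across groups. That will probably be RBPMS, although your pilot should decide. Its crowded cell bodies are harder to separate, so check automation against blinded hand counts. Report marker-positive cells, and corroborate any rescue independently, for example with optic nerve axon counts.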